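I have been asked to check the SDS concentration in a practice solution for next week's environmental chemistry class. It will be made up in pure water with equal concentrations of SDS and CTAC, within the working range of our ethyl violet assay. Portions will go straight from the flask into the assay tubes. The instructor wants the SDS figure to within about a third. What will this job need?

Is there anything to keep apart here? Low readings are a concern when C18 and carbon eluates from estuarine water are pooled and dried, which is why I would dry and assay those separately and add the results. But this solution goes directly into the assay, with no cartridges and no drying.

The CTAC is no obstacle either, because ethyl violet tolerates it at up to fivefold excess over SDS, and mine is only equal. I will run the ordinary assay with a blank and SDS standards, and report the value from the curve.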